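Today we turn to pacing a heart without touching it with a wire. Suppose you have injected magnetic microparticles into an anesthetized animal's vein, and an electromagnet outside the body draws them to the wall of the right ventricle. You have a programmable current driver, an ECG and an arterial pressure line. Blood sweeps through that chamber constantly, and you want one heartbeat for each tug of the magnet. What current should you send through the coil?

Most people would leave a little current flowing between tugs so that the blood cannot take the particles. You do keep them that way, but you lose almost all pacing. The same happens if you switch off only briefly. We think released particles loosen and then hit the wall, deforming it quickly enough to excite it, while pinned ones just lean on it. So turn the field entirely off for most of every cycle, and put up with some washout.

First, gather the particles. Hold a steady current while you inject and for 30–60 seconds more, because injecting during pulsing works poorly. For a rat, use 15 mg of roughly 8 µm iron, at whatever current gives about 0.2 T and 42 T/m at the target.

Second, pace with square pulses, as ramps and sine waves are poor stimuli. At 5 Hz, start with double the collection current for 40 ms, then nothing for 160 ms. For slower rates, stay near 30–60 ms and extend the rest.

Third, make sure that off means off. Measure the current, and choose a low-coercivity core that won't stay magnetized. Each edge lasts about inductance times current change divided by driver voltage, and around 20 ms will do.

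Fourth, count synchronized beats on the pressure line, because your magnet corrupts the ECG. A rat will usually follow for seconds, up to about twenty. Larger hearts may follow for longer, so watch for coil overheating.

Finally, diagnose failures. If capture fades, look for washout in unwashed cryosections from hearts frozen before and after pacing, with a magnet in place. If it never starts, try brief, zero-baseline pulses without adding particles. Success tells you they were there all along.

Bear in mind that the evidence is thin. The mechanism is inferred, very small holding currents and intermediate pauses remain open questions, and anchored magnets may not need release.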